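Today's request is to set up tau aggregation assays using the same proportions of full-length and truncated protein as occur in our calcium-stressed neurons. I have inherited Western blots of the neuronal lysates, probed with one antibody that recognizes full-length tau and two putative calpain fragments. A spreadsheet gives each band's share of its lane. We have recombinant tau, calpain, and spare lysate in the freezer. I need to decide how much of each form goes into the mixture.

My recipe needs molar proportions, and I cannot assume the spreadsheet supplies them. Three denatured forms can carry the same complete epitope and still give quite different signals per molecule. If one fragment blots poorly, I will add too little, and every assay will model a mixture the neurons never contained. Better loading controls would not reveal that. The evidence for such bias is qualitative and rests on one protein, so I have no correction to borrow.

I will start by digesting recombinant tau with 0.01, 0.1, 1 and 10 U/ml calpain to find where each fragment accumulates. Then comes the essential part, which is running the same digests for Coomassie staining and for blotting. I will include antibodies to both ends and the middle if we have them, and look for well-stained products that our usual antibody misses.

Tau migrates anomalously, so I need mass spectrometry, with intact tau for comparison, to establish what each band contains. If a boundary remains doubtful, I can delete about six residues around the proposed site and see whether cleavage stops.

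From dilutions that are linear in both methods, I will estimate moles as n = C/M, using stain intensity C and sequence mass M. The matching blot intensity W gives the response r = W/n. Dye binding depends on composition, so this is approximate.

Next I will spike digest into already denatured neuronal lysate, under the original blotting conditions, to check the factors and find each fragment's detection limit. Until then, I cannot omit a product merely because its band is missing. Anything barely detectable will need another antibody or targeted mass spectrometry.

Finally, I will convert each neuronal intensity I to 100 × (I/r)/Σ(I/r), after confirming that this recovers the stained composition of a separate digest. Those percentages of the tracked forms will divide up my total molar tau concentration. If the factors agree within error, I can use the spreadsheet unchanged.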